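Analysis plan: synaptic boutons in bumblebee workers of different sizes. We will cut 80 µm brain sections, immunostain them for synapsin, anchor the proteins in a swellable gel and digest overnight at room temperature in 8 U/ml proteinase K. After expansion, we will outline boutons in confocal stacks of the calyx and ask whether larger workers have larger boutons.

Expansion generally leaves specimens dimmer, so one staining may give faint outlines. We will keep that staining and repeat both antibody incubations, at unchanged concentrations and durations, between digestion and expansion. This improves signal in honeybee sections, though only anecdotally, and the benefit is not established in bumblebees. One pilot brain will therefore supply once-stained and restained gels, plus a control given secondary twice without primary. We will match imaging settings and depth and correct for each gel's expansion. If boutons brighten while the control stays dark, we will restain the series. Otherwise, we will stain once.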